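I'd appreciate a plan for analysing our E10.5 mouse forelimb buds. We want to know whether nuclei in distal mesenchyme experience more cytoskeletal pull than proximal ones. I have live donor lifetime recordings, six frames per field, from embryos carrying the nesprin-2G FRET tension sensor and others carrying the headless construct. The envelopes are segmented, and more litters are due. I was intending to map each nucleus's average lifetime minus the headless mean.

Make your main comparison distal versus proximal within the full-length sensor. Headless and tailless controls usually have more FRET and shorter lifetimes, including in embryos. In mouse limb buds, however, truncated nesprin-2G and NEMP1 can read longer than their sensors, so your map could assign negative tension to loaded nuclei. This rests on one laboratory's work and has no proven cause, so check your own lines.

Begin by extracting clean lifetimes.

1. Fit all photons in each field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with a measured or fitted Gaussian instrument response. Use Poisson maximum likelihood, reverting to one exponential if the second is unsupported.
2. Scan the window's end point and apply one automatic goodness-of-fit cutoff rule, so late background cannot raise the estimates.
3. Combine each envelope's six frames, sacrificing faster dynamics. Single nuclei rarely support two free lifetimes, so fix τauto and the response at the field's values and fit A, B and τsignal.
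4. Carry forward τsignal. The fast component is probably autofluorescence and would drag an average down.

Then establish what they mean.

5. Add donor-only embryos, which should read longest. They give E = 1 − τ(sensor)/τ(donor-only), but do not locate zero force.
6. Confirm that headless localises like the sensor, then compare means. Equal spreads are compatible with a working sensor.
7. Measure headless distally and proximally. It should stay level, and a gradient in both constructs points to an artefact.
8. Treat sensor embryos with Rho-kinase inhibitor or vehicle. Shortening is your key evidence of force dependence. Also stretch by micro-aspiration, testing variance as well as mean, since nesprin's distribution may only broaden.

If headless is properly localised, stable and shorter, and inhibition moves the sensor even partway towards it, you may use it as a baseline. If it is longer, show it separately without inferring compression or sensor failure. Report one distal minus proximal difference per embryo as relative tension, with no conversion to piconewtons.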